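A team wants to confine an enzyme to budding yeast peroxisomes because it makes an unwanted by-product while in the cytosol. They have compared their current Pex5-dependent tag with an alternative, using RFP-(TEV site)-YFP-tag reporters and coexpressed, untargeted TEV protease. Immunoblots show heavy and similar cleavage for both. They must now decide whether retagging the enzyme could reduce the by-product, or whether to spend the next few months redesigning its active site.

**1. Do the blots justify giving up on retagging?**

No. That decision assumes that imported reporter is safe from cutting. Peroxisomes take up folded complexes, so the protease probably accompanies its substrate and cuts inside, although direct proof is lacking. An advantage of roughly tenfold in import before cleavage could go unseen.

**2. Which measurement should guide the decision?**

They need RFP's location, since RFP released before import remains cytosolic and RFP released afterwards remains peroxisomal. At constant reporter expression, they should titrate protease about a hundredfold, include none, and take confocal images. At a common level with measurable RFP in both compartments, they should locate peroxisomes by YFP and find B, the peroxisomal to cytosolic ratio of background-corrected mean RFP. The share imported first is roughly f = Bv/(Bv + 1 − v), with peroxisomal volume fraction v near 0.0085.

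**3. When is retagging worth trying first?**

It is worth trying if the alternative has a clearly higher f. They should then measure the by-product with the retagged enzyme against a matched *pex5Δ* strain, because cargo affects import and small substrates may enter peroxisomes anyway.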